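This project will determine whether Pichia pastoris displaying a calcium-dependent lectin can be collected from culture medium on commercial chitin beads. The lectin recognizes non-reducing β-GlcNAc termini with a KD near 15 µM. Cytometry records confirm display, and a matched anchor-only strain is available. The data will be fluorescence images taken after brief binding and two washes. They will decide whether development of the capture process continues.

**Primary comparison.** We will compare the strains on beads partially digested with chitinase, running untreated beads in parallel. Untreated chitin may expose too few chain ends for multivalent attachment, so failure there will not end development.

**Bead selection.** A pilot will use Trichoderma viride chitinase at 0.1–1 mg/mL, pH 6 and 25 °C, with samples at 15, 60 and 240 minutes. These settings are unvalidated. Beads will be washed free of competing digestion products. We will fix the mildest condition that preserves them and clearly resolves the strains.

**Outcome.** Binding medium will contain 10 mM CaCl₂. About ten comparable fields per condition will supply attached/(attached + free). This excludes discarded cells and will not be reported as capture yield. Clumping will be recorded separately.

**Interpretation.** Strong attachment confined to displaying cells on digested beads, and reduced by free GlcNAc, will support specific capture. Prior evidence covers only one lectin and one bead supply in short incubations, so the untreated arm will establish whether our process needs digestion.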